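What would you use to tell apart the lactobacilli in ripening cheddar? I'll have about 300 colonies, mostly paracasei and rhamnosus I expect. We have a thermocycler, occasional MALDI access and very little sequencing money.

I'd use species-specific colony PCR for paracasei and rhamnosus, and save the MALDI for whatever is left. That should name most of your 300 cheaply, whereas 16S sequencing separates this group poorly.

1. Pick colonies at random from countable plates at each ripening age, so the proportions mean something. Restreak on MRS, grow anaerobically at 30 °C for 48 to 72 hours, and freeze in 20% glycerol.
2. Suspend a little growth in 50 µL of water or TE, heat at 95 °C for 10 minutes, spin, and use 1 µL per 15 µL reaction. Bead beat any that lyse poorly.
3. Use published primers, such as the casei group set from Ward and Timmins (1999), starting with their cycling conditions. Check them on known paracasei, rhamnosus and casei strains first, because specificity depends on annealing temperature.
4. Test everything for both species, with those controls and a blank in each run. Check double negatives with universal 16S primers to catch failed lysates, and repurify double positives.
5. Take the remaining negatives to the MALDI, along with about 20 PCR-identified isolates as a cross-check. Use fresh colonies and dry 1 µL of 70% formic acid on each smear before adding matrix. Likely extras include plantarum, curvatus, brevis and pediococci. Treat a casei call cautiously, as it is often paracasei under an older library name.
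6. Spend your sequencing money on pheS for the few that remain unresolved.

If you can get a full day or two of cheap MALDI time, reverse the order. All 300 fit on about seven 96-spot targets in duplicate, leaving PCR to settle doubtful casei group calls.

If you also want to know whether strains persist or replace each other during ripening, add (GTG)5 rep-PCR on cleaner DNA and identify two or three isolates per banding pattern. This is often the more revealing result, since a cheese can stay dominated by paracasei while its strains change.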